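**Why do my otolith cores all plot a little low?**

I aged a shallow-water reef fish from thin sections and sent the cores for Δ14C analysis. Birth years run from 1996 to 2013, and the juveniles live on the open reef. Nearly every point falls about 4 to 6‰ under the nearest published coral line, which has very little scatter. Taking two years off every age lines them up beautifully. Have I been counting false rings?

Keep your counts for now. Correctly aged fish plot exactly like this when the coral reads higher than local otoliths. Forcing a match would then make them too young by the offset divided by the annual decline, which could account for your whole two years. Low scatter says nothing about whether a colony represents fish, and even a nearby river does not ensure that it reads low.

You can separate the explanations with material whose date does not depend on ring counts. Gather 25 to 30 regional samples across several sites and about three decades, using whole age-0 otoliths or the outer 0.2 mm beside the sulcus of adults with known capture dates. Regress Δ14C on the midpoint of formation and add 95% prediction intervals.

If these also fall below the coral, the reference is offset. Either way, calculate your cores' sum of squared residuals from the new line at age shifts of 0, ±1, ±2 and ±3 years. A minimum at zero backs your counts, while one at −2 suggests overcounting. A single year may be unresolvable.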